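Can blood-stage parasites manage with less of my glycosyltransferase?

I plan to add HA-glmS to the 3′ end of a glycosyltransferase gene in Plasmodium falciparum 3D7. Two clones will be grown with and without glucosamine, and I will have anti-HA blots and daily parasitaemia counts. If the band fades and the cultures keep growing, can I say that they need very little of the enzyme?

You could be calling a nearly normal enzyme supply "very little". The cassette itself can raise expression. At pfut in 3D7 trophozoites it more than doubles the protein, so a two-thirds knockdown leaves about three quarters of the parental amount. How often other genes shift is unsettled, and anti-HA cannot check yours because the parent has no tag.

Grow the parent and both clones with and without 5 mM glucosamine. Harvest matched stages at about 120 hours, bearing in mind that tagged clones can lag. Probe with an antibody against the enzyme itself and normalise to tubulin.

For each clone, report untreated clone over untreated parent, treated clone over untreated clone, and the product of the two. That product is the share of normal enzyme left, and your claim rests on it. Count all cultures through three cycles, confirming that glucosamine does not affect the parent.

If the product is well below one, interpret growth at that level. If it is near one, move to stronger depletion or conditional deletion before making the claim.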